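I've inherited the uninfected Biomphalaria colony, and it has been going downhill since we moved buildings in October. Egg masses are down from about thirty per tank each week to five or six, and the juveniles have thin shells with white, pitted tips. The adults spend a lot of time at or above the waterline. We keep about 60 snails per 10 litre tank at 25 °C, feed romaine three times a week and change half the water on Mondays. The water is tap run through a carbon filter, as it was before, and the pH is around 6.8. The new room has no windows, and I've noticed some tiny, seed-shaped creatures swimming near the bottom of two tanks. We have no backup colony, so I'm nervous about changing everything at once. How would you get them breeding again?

My best bet is that the new building's water is too soft and poorly buffered, since thin, pitted shells at pH 6.8 point to a shortage of calcium carbonate. Climbing out suggests an irritant too, and poor lighting may be suppressing laying.

First, move 20 to 30 healthy adults and some eggs into two clean tanks of bottled spring water with cuttlebone, mixing it in gradually. That gives you a backup and tests the water supply. Then work through these in order.

1. Test hardness and alkalinity with an aquarium kit, and add cuttlebone or crushed coral to every tank now, since it acts gently. Aim for pH 7.2 to 7.8, general hardness of 6 to 10 degrees and carbonate hardness of at least 4. Check ammonia first, because it becomes more toxic as pH rises.

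2. Test the filtered water for total chlorine and copper. Chloramine can pass through tired carbon, and new plumbing can shed copper. Replace the cartridge, flush the cold tap before collecting and use a conditioner. Any detectable copper means changing water source.

3. Put the lights on a timer today, with 12 hours on and 12 off.

4. Thin to about 30 adults per tank, aerate gently and remove old lettuce. If ammonia or nitrite is detectable, change a third of the water every day or two. Add a pinch of fish flake twice weekly for protein.

5. The swimmers are probably ostracods, which can disturb snails but wouldn't explain trouble in every tank. Rinse those snails into clean tanks, scald the old ones and keep separate nets.

Float pieces of polystyrene to collect and count eggs, and hatch them separately. Expect better laying in two to four weeks, and judge shells by new growth, since old pits won't heal. If only the spring water tanks recover, move everyone to that or to artificial pond water. If neither group does, check overnight temperatures and ask about insecticide use in the room.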